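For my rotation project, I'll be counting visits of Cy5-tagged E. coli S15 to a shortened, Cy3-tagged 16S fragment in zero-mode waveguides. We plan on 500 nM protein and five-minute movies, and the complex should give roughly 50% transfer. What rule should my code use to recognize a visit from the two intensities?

A true visit takes light from Cy3 while adding it to Cy5. In some wells, Cy5 wanders independently, lifting apparent FRET enough that a halfway cutoff can count visits that never occurred.

In those wells, multiply each frame's Cy5 intensity by the squared difference between Cy3 and its no-FRET level, estimated from the upper plateau. Leave out donor blinks and bleaching, and apply one threshold per trace. That automates S15 scoring, although better accuracy than manual adjustment hasn't been shown. Count visits whose beginnings and ends move the channels oppositely.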